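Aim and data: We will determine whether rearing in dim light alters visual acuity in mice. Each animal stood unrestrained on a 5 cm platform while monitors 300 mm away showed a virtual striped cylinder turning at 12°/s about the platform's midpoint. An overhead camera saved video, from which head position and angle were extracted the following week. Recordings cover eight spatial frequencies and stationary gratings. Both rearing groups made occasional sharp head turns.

We first considered whether the display could have fed back on the animals' movements. When a cylinder is rapidly recentered on the head, its shifts can look like looming and provoke jerks that cause further shifts. That calls for slower recentering, tuned on live animals. Our cylinder stayed on the platform's midpoint, and tracking took place afterward, so no head turn could have displaced it. Standard scoring therefore applies.

We will differentiate head angle and calculate, for each trial, the share of frames in which velocity lies within 9°/s of the stimulus. Stationary trials, scored against the same velocity trace, will supply the chance level to subtract. Sharp turns will simply count as frames without following.

For each mouse, we will fit a logistic function to the declining part of the spatial frequency curve and define acuity as the frequency at half-maximum. We will report the group difference with a 95% confidence interval, accounting for litter. We will also compare head positions between groups, since standing 25 mm off center changes spatial frequency by up to about 8%.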